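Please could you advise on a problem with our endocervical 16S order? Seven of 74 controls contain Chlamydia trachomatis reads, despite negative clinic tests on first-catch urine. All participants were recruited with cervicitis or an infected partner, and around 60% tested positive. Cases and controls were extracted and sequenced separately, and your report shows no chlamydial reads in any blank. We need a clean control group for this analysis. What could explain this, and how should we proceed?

The likeliest explanation is that most of these seven have real cervical infections that the urine test missed. The clinic test needs far fewer organisms than 16S, but detects only what reaches the tube, and first-catch urine is less sensitive than a swab in women.

Your high prevalence also matters. The expected infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], for prevalence p, sensitivity Se and specificity Sp. At 60% prevalence, assuming 90 to 95% sensitivity and near-perfect specificity, that is about five to ten of your 74.

Read misassignment is the next possibility, if cases and controls ever shared a run or indexes. Physical carryover from cases is less likely given separate processing and clean blanks. Labelling or clinic record errors could also explain an individual sample.

We suggest proceeding in this order:

- Compare chlamydial read counts in the seven with those in your cases. Substantial counts favour infection, although a handful of reads doesn't exclude it. Check sample identities and whether urine and swab were collected on the same day.
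- Run a validated C. trachomatis NAAT or specific qPCR, in replicate with blanks, ideally covering plasmid and chromosomal targets. This is the quickest deciding test. A second swab or fresh extraction is best, because the existing extract would carry any contamination introduced during extraction.
- Test all 74 controls, since 16S is less sensitive than targeted PCR and may have missed further infections among the other 67. If those are positive about as often as the seven, question the confirmation.
- Reclassify confirmed positives as infected before comparing communities, keeping the original labels for a sensitivity analysis. Keep those with trace reads and a negative targeted test only if you also report the analysis without them. Cases without chlamydial reads remain cases.

If no material remains, exclude the seven from the primary analysis and include them in a sensitivity analysis. Simply deleting the chlamydial reads would leave potentially infected women in your control group.

Please also tell the study's clinical lead now, as these participants may have gone untreated and could need diagnostic retesting under your ethics protocol.

Even after retesting, this group is best described as chlamydia-negative women with cervicitis or exposure. Account for recruitment reason and, where available, gonorrhoea, Mycoplasma genitalium and Trichomonas results. A comparison with healthy women would need separate recruitment.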